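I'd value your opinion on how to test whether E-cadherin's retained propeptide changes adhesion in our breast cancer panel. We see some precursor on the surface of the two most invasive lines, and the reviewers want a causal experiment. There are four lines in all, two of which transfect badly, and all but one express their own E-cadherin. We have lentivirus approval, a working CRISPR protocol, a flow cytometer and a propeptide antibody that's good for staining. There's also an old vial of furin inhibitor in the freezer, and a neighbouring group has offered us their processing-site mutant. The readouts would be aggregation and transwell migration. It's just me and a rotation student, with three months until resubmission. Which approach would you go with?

I'd knock out endogenous E-cadherin and rescue with wild type or your neighbours' mutant, using lentivirus to bypass poor transfection.

1. In month one, sequence the mutant, make both constructs guide-resistant and sort knockout pools from one invasive line. Start with the E-cadherin-negative line, which needs no editing.

2. In month two, transduce with wild type, mutant or empty vector, sort for matched surface E-cadherin and confirm propeptide retention by flow. Detach cells without trypsin. Also blot surface-biotinylated E-cadherin from each line, since some hosts may cut a site mutant elsewhere and propeptide staining would miss that. Use lines where the mutant stays essentially all precursor.

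3. In month three, run three independent aggregation and transwell experiments, with EGTA and proliferation controls respectively.

If the knockout stalls, add the mutant over endogenous protein, which also mimics your partial processing. I'd skip the furin inhibitor, since it affects other migration regulators and couldn't establish causality.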